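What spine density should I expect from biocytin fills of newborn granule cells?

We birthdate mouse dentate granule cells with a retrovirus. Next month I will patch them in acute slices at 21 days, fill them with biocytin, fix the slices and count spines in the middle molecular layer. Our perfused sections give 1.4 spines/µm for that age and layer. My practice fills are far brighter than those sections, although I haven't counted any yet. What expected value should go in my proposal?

Most people would write 1.4 or a little more, since bright fills reveal thin spines and slicing can add spines in CA1. But the CA1 gain concerns unpatched neurons of another type. With immature granule cells patched and filled in slices, plan for a little over half your perfused density.

Multiply your baseline by 0.56, which gives about 0.8 spines/µm. Factors from 0.4 to 0.75 are plausible, so allow roughly 0.55 to 1.05, and more for protocol differences. New spines may retract during slicing or filling, and no amount of brightness will reveal a spine that has gone.

That explanation is unproven and the factor rests on little evidence, so run a pilot. Hold time since slicing, filling duration and fixation constant, then divide mean filled density by mean perfused density to get your own factor.

If you add a treatment, compare filled cells with filled controls, and never pool them with perfused cells. Expect treated-to-control ratios to carry between preparations better than absolute densities.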